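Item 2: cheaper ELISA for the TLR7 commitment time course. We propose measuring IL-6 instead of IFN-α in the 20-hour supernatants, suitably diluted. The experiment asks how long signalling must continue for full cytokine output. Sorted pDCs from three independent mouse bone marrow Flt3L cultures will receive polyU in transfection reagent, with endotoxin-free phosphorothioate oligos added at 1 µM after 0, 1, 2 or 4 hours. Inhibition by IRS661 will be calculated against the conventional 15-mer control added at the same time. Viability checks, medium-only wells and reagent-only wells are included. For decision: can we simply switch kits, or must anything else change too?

IL-6 is a TLR7 output of mouse pDCs, and the stated question concerns cytokine output generally. Its induction depends more on NF-κB, and that of IFN-α more on IRF7, so the timing need not be identical, but this only limits the conclusion to the cytokine measured. Sorting reduces the concern that other cells in the Flt3L cultures supply the IL-6. Endotoxin-free oligos and reagent-only wells address unintended stimulation, viability checks address toxicity, and suitable dilution keeps the ELISA in range.

With all of those satisfactory, the weak point is the denominator. Every stimulated well described receives either IRS661 or the control oligo, so the calculation assumes that the control is inert. Phosphorothioate oligos can dampen TLR7 responses without a recognised inhibitory motif. As polyanions at 1 µM, they may also compete with polyU for the transfection reagent or interfere with its uptake. Conventional use of the 15-mer does not establish that it is neutral with this ligand and delivery method.

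Any such interference would probably be strongest at the earliest additions, before polyU has entered the cells. The reference would then change along the very time axis being studied. If the control suppressed most early output, IRS661 inhibition would be calculated from two small numbers, and the curve could misplace the commitment time. Likewise, equal readings with the two oligos at four hours could be taken for full output when both were suppressed. Medium-only and reagent-only wells cannot expose this risk because neither shows the uninhibited response, and three cultures would simply reproduce it with either kit.

Switch to the IL-6 kit, but add wells given polyU in transfection reagent and then oligo-free vehicle at each addition time, for each culture. If the 15-mer wells match these, keep the planned calculation. If they differ, express both oligo series against vehicle, take the time at which IRS661 no longer reduces output as the estimate of commitment, and do not attribute the suppression shared with the control to specific TLR7 blockade.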